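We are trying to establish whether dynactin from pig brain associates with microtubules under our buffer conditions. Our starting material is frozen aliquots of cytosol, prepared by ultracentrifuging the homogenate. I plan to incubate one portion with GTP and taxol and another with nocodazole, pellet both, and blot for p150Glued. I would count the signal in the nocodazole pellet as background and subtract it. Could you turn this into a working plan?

A hasty analysis would count all the p150Glued in the taxol pellet as bound, including any that simply aggregated. Your subtraction corrects that, and it would be equally mistaken to reject it for fear that nocodazole raises the background.

That rise occurs when intact cells are treated and then extracted with their nuclei still in place. Dynein, dynactin, BICD2 and LIS1 can then increase in the residue, apparently by moving to the nuclear envelope. Your drug goes into ultracentrifuged cytosol, which has no nuclei to recruit them. Proceed with standard co-sedimentation.

1. Thaw the cytosol on ice and clear it again at about 100,000 × g in the cold to remove aggregates formed during storage. Save an input sample.
2. Divide it equally and add 1 mM GTP to both portions. As starting concentrations, give one 20 µM taxol and the other 20 µM nocodazole, with matched DMSO.
3. Incubate both at 37°C for about 30 minutes so that microtubules can assemble in the taxol portion.
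4. Layer each over a warm glycerol cushion containing the corresponding drug. Spin at about 100,000 × g for 30 minutes in a warm rotor.
5. Keep the supernatants, rinse the cushion surfaces, and resuspend each pellet to the original sample volume.
6. Blot equal volumes for tubulin and p150Glued without saturating the signal. Check that tubulin pellets well with taxol and poorly with nocodazole.
7. Calculate the pelleted fraction as P/(P + S), where P and S are the pellet and supernatant signals. The taxol value minus the nocodazole value estimates microtubule-dependent sedimentation.
8. Repeat with separate cytosol preparations and report the spread.

A reproducible positive difference supports association in your buffer, either directly or through partners. A difference near zero is less informative, because weakly bound protein can dissociate on its way through the cushion.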